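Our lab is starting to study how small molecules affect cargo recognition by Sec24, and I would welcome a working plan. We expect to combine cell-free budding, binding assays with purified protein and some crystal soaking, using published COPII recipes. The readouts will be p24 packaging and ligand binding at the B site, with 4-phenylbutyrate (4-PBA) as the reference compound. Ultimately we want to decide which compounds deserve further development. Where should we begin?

Replace acetate with chloride wherever you measure binding at the B site. Published budding recipes typically supply 110–160 mM acetate, and this anion occupies the site in human Sec24a crystals grown in 500 mM acetate. It contacts the very arginines that hold export signals and 4-PBA. Competition under assay conditions has not been shown, but it could make a useful compound look weak.

1. Run budding in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2, and use the same solution for the final membrane wash. Acetate is fine for permeabilization and the first wash.
2. Store coat proteins for budding in 500 mM NaCl.
3. Balance sodium 4-PBA with equimolar NaCl in controls, and include reactions lacking coat.
4. Correct p24 packaging for vesicle yield with a B-site-independent cargo, such as syntaxin 5 for Sec24d. At 10 mM, 4-PBA should leave about half.
5. Perform binding assays in 160 mM NaCl.
6. Grow Sec23a/Sec24a/Sec22b crystals in acetate, then move them into 10% (w/v) PEG 4000, 600 mM NaCl and 50 mM Tris-HCl pH 7.9 for soaking.

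Chloride has a record of working for Sec24a binding and soaks, and for Sec24d budding from permeabilized CHO cells. Its benefits and costs relative to acetate remain unmeasured. With other paralogs or yeast Sec24, start in chloride and confirm that budding works. Do not presume that glutamate, another carboxylate, is harmless.

Should you need acetate for budding, divide three membrane batches between matched acetate and chloride buffers. Give each 10 mM sodium 4-PBA or 10 mM NaCl, alongside no-coat controls. Retain acetate if normalized baselines agree and inhibition is clear and similar. Troubleshoot if neither shows inhibition. If acetate reduces either measure, choose chloride, whether the reason is competition or a broader anion effect.

Leave routine vesicle production in acetate, and select your compounds from the chloride data.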